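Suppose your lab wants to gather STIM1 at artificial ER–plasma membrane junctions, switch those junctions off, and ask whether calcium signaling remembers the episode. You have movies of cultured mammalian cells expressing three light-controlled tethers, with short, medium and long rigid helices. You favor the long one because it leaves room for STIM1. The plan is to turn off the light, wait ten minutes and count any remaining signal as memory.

Before you can claim memory, you have to show that the junctions are gone, and you have picked the tether least likely to oblige. Lengthening a rigid spacer makes contacts appear sooner, spread into bigger islands, disperse more slowly and level off higher. You might expect distant partners to be more dilute and separate sooner, but the order runs the other way. Your memory could simply be continuing contact.

So measure the disappearance. Match expression and illumination, segment the plasma membrane partner, and track contact area under non-activating light until it stabilizes. Fit A(t) = P + (A_peak − P)exp(−k_off·t), allowing any plateau P. Calculate the half-time, ln2/k_off, and the share left above baseline A₀, which is (P − A₀)/(A_peak − A₀). Test for memory only after a verified return to baseline.

Why not just take the shortest tether? Narrow gaps largely exclude STIM1. Choose the shortest one that admits it, and check by imaging STIM1 itself, because the marker MAPPER labels narrow and wide contacts alike. When you choose a gap, you also choose how reversible the contact will be.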